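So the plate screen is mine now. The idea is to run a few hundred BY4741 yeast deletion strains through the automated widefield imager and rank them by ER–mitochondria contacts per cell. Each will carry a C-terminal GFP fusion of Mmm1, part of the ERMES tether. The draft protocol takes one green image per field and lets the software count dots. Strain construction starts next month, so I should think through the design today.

The ranking assumes that every dot is a contact. That fails in W303, where around a quarter of cells with C-terminally tagged Mmm1 contain dots that lie apart from mitochondria and lack detectable ERMES partners. I can't carry that figure over to BY4741 or its mutants. But if such dots occur here too, a deletion that made more of them would score as a gain in tethering.

Changing the reporter matters most, and it is cheap before the strains exist. The ERMES subunit Mdm12, tagged at its C terminus at the native locus, is a better starting point, along with a red matrix marker.

I still need to see where its dots sit in this background. For the parent, and later each hit, I'll take whole-cell stacks of about 100 live cells at 0.2–0.3 µm spacing, with small mitochondria clearly visible. I'll inspect individual slices, accepting dots on or beside a mitochondrion. Today I'll order the Mdm12 tagging primers and add the red channel to the protocol.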